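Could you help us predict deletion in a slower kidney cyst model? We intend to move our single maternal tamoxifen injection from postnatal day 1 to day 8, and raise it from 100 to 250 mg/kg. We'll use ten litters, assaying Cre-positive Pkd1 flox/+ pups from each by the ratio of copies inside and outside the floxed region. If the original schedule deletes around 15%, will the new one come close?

An unrepresentative litter is the usual fear with milk dosing, but sampling ten protects you against being misled by one.

What concerns me is the trade of more drug for older recipients. It assumes that age merely dilutes the dose. If maturation changes delivery or the tissue's response, an increase matched to body size need not restore the effect.

In kidney Pkd1, it doesn't. Even at 250 mg/kg, measured deletion goes from roughly 20–30% in the first two days to about 1% at days 8–10. That late figure is imprecise and rests on one allele and Cre line, and we don't know whether delivery, Cre activity or locus accessibility is responsible. Your forecast could nevertheless be tenfold too high or worse, and you might credit mild disease to a more mature kidney when far fewer cells had lost the gene.

Plan for 1% or less, and run a day 8 pilot at Pkd1 before committing the ten litters. Include your original schedule, day 2 samples and uninduced pups. Your ratio cannot resolve 1%, and may undercount at any age because the excised segment can remain as an amplifiable circle. Check every induction age with a calibrated assay spanning the recombined junction, combining 100 ng wells until you reach 100 positives. If you really need around 15%, stay on day 1 or 2 and adjust the dose there.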